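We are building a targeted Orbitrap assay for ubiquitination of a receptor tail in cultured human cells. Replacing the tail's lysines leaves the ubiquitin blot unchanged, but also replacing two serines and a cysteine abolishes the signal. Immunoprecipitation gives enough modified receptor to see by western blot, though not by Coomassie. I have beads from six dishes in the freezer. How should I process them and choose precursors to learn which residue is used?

Most people would boil the beads in DTT and digest overnight. DTT would cleave any cysteine thioester, while heat and hours at pH 8 could deplete a serine ester. Without thiols, both linkages can survive boiling and in-gel digestion well enough for identification, but that is known only for one abundant, purified enzyme. You have little to spare.

Elute in SDS at room temperature without thiol reductants, then run the gel. Skip iodoacetamide, whose double adduct matches diglycine.

Before committing your beads, rehearse with an E2 and its active-site serine variant. Load each using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. In-gel trypsin digestion should reveal diglycine on cysteine and serine respectively, and neither when ATP is omitted. Fix the preparation if it does not.

For each tail peptide of mass M, target (M + 114.0429 + 1.00728z)/z, including z = 3 and 4. Monitor fragments that separate the three candidates.

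If the receptor alone stays blank, lability is still possible. Consider three hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. This is unproven for diglycine, so compare both digests on the E2s. Even then, a blank cannot exclude a site.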